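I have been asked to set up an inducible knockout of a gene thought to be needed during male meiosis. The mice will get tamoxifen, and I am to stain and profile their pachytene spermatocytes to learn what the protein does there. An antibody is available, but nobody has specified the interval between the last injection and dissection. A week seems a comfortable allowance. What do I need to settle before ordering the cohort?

I need a date when the cells are both depleted and alive, and a week could overshoot it. The Hnrnpa2b1 Ddx4-CreERT2 adult is my reference. Its spermatocytes are mostly negative two days after dosing, which is when to take them. Apoptosis leaves next to no late pachytene cells by day 6, and the pachytene cells still present are largely positive. My own view is that deficient precursors get stuck in zygotene and cells that dodged deletion fill the gap.

I cannot assume my gene keeps the same clock. I will sample days 0, 2, 4 and 6, with two or three knockouts plus tamoxifen-treated controls each time. Sections get my antibody, SYCP3 and H1t, with peanut agglutinin for staging. I want two numbers: target cells per tubule, and the proportion negative at each stage. A testis blot would blur those together. If the protein lingers, I will sample later too.

I will order the pilot now and give the main cohort the first date with plentiful, mostly negative pachytene cells.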